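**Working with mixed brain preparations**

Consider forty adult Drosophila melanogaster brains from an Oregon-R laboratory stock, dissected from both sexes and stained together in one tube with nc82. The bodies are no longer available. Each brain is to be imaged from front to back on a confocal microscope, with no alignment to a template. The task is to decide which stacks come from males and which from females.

The familiar landmark is the antennal lobe glomerulus DA1, but stronger statistical evidence of male enlargement lies in three protocerebral regions. Because these are not traditional compartments, a survey of standard anatomy passes over them.

Begin with the ring, which surrounds the mushroom body peduncle. Next examine the arch, spanning the dorsal protocerebrum above the central complex, and the lateral junction, where the two meet. Then inspect the pars intercerebralis at the dorsal midline, and use DA1 as support. All four regions are visibly larger in males, and the male-enlarged regions together are about 40% larger. Learn the difference by comparing slices at matching depths from brains of known sex.

For evenly stained laboratory brains with normal sex determination, informed observers are essentially 100% accurate without registration. How much this improves on using glomeruli alone has not been measured.

A beginner should first score coded stacks from about 20 externally sexed flies of each sex, prepared identically. If all or nearly all calls are right, sex the pooled brains by eye.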